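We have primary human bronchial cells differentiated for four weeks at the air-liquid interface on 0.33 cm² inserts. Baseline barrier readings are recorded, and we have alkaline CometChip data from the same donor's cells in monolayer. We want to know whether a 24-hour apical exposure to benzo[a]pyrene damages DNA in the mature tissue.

Begin with what makes a comet tail: strand breaks. Bulky adducts yield breaks only briefly, during excision repair, so hydroxyurea (HU) and cytarabine (AraC) are added to hold those gaps open. Approximately, then:

Tail DNA = baseline + inhibitor background + adduct-dependent breaks.

Because the readout saturates, a larger second term leaves less room for the third. Monolayers tolerate the standard 1 mM HU/10 µM AraC, but differentiated cultures show damage even with vehicle alone. It follows that you should titrate downward, centering on 0.25 mM HU/2.5 µM AraC.

Supply 0, 0.125, 0.25, 0.5 or 1 mM HU basally throughout exposure, with AraC at one hundredth of each concentration. Pair every level with vehicle and benzo[a]pyrene. The third term needs about 0.57 µg/cm² to show, which here means 25 µL of 7.5 µg/mL.

Keep a noncytotoxic pair that separates treated inserts from controls while holding controls near 20% tail DNA, and no higher than 30%. These values come from one laboratory, so let your own titration decide.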